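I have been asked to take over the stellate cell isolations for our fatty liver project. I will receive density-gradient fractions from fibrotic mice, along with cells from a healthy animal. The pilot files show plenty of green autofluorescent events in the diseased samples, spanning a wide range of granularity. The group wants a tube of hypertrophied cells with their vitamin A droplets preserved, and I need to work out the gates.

A rushed sort would give me a tube that looks pure on reanalysis but holds mostly opaque cells with no separate droplets. That is what comes of taking the most granular green events. Their whole cytoplasm glows, so fluorescence alone would never warn me.

What I need, then, is a ceiling on side scatter. After removing debris and doublets, I'll set the green cutoff above the healthy cells and the dim population. I'll switch scatter to linear, since a log display crowds the bands together, and read it from the 561 nm laser if I can, to keep out droplet fluorescence excited at 488 nm.

Next I'll sort a little of the medium and high bands and score 100–200 cells from each by phase contrast and green fluorescence. The ceiling goes where opaque cells become the majority, and I keep the medium band.

Even then, I should count on only about half being intact, so I'll collect two to three times the request, plus enough for losses, for use that day. This boundary has had little testing across models and sorters, so my own counts must decide it.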